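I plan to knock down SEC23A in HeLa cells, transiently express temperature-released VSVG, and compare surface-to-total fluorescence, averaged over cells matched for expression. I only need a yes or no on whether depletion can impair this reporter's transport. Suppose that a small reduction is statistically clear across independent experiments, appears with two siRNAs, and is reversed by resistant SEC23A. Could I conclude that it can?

**Best answer:** Yes. Your average does include many lightly worked cells, and lost capacity tends to stay hidden until demand is heavy. SEC23A depletion slows transport by roughly 30% in high VSVG expressers but only 10% in the rest, probably because SEC23B copes with modest loads. Pooling can therefore make a real defect look absent.

That dilution may well occur in your data, but it misleads only if you need the defect's size or are interpreting a negative. You want a yes or no, and are supposing a positive. Dilution shrinks a difference and cannot create one.

Keep your expression-matched average, test it across independent experiments, and show both siRNAs beside the rescue. With that result, you can state that SEC23A depletion impairs VSVG transport.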